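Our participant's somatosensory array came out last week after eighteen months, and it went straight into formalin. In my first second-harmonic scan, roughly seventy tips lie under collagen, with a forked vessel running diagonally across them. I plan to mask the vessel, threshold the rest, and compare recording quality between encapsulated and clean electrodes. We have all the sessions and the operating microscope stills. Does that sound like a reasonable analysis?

Keep that forked vessel, because it may tell you what the sheet is. Ordinary pia contains fibrillar collagen and can come off with an array, ending up over tips that were in cortex. Your threshold would count it even after masking, so you could mislabel all seventy electrodes.

Start by choosing two stills, one of the bare cortex and one showing how the implanted array was positioned and oriented. Without cleaning the device, collect tiled stacks over its whole area and inspect them from the side to see whether tissue lies at the base, shanks, or tips.

The most important step is the overlay. Trace the fork and any smaller vessels looking toward the tips. Mark the electrode grid on the bare-cortex still, flip your tracing to undo the mirrored view, and compare the paths. If they coincide, at least part of the sheet is pia that predates the implant. There is only slight evidence behind this approach, so try shifted and rotated placements and confirm that they are worse.

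Then ask whether those tips ever got through the pia. Pull up their waveforms. Large spikes argue that they reached cortex and that the membrane moved during extraction. Look near month eighteen too, since growing meninges can gradually lift a device. If the recordings are poor, leave the question open.

Scar could still be present. Your prompt fixation allows a nuclear stain, so look for densely cellular collagen spreading from the base along the shanks without obvious vessels. Treat that appearance as suggestive only.

Finally, tabulate each electrode's adherent tissue as pial, probably fibrotic, or unresolved. Run your comparison with pia excluded from the fibrosis score, both keeping and dropping unresolved electrodes. If the stills prove unusable, describe collagen-rich adherent tissue and say that neither its origin nor its position in vivo could be determined.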